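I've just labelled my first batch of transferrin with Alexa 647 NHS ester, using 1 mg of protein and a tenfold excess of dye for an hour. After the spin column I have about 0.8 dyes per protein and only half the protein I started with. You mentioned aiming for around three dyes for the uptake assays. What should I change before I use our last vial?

My best bet is the reaction conditions, particularly low pH or dilute protein, followed by hydrolysed dye. The protein loss is probably a separate column problem.

1. Use 0.1 M sodium bicarbonate at pH 8.3. Exchange the buffer first if the stock contains Tris, glycine or ammonium salts, which compete for dye.
2. Keep the transferrin at 5 to 10 mg/mL so that labelling outcompetes hydrolysis.
3. Dissolve fresh dye in anhydrous DMSO just before use, warming the vial before opening. Keep the tenfold excess, about 160 µg per mg of transferrin, and react for an hour at room temperature in the dark, with DMSO below 10%.
4. Use a desalting column with a cutoff near 7 kDa, following its loading volume and spin speed exactly. Underloading reduces recovery.

Check your calculation too. Subtract 3% of A650 from A280, and use the extinction coefficient for your form of transferrin. You want the iron-loaded form for uptake.

Pilot this on 100 µg with a suitably small column before committing the vial. If you get fewer than two dyes per protein, raise the excess to twentyfold. Anything from two to four is fine, and you can also relabel your first batch.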